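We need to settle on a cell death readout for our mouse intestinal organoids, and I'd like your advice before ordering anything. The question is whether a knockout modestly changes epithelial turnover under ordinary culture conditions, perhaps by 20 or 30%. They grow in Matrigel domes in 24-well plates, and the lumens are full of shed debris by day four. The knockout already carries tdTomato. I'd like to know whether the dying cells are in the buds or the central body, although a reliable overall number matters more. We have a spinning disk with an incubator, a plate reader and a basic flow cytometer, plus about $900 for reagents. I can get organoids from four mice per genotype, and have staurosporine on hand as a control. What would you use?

I'd use whole-mount cleaved caspase-3 staining on the spinning disk, scored as the percentage of positive cells within the epithelial layer. That excludes the luminal debris and gives you bud versus body from the same images. Plate assays would largely report accumulated debris, while dissociation for flow kills cells and mixes in those already shed.

Buy rabbit anti-cleaved caspase-3 (Asp175), an Alexa 647 secondary, DAPI and phalloidin 488 to outline the lumen, all of which avoid tdTomato. With recovery solution, that should roughly fit your budget.

Match passage, density and feeding, and harvest on day three, before debris peaks. Release the organoids in cold recovery solution for 20 to 30 minutes, then fix in 4% PFA for 30 to 45 minutes. Permeabilize and block with 0.5% Triton and 5% serum, stain overnight at about 1:400, and clear in fructose-glycerol after the secondary. Coat tips and tubes with BSA, or you'll lose many organoids. Include a no-primary control and a well given 1 µM staurosporine for about four hours.

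Take stacks at 2 µm steps and score blind, with the red channel hidden. Aim for around 200 positive cells per mouse across two or three passages, which means 10,000 to 20,000 nuclei if 1 to 2% are positive, so automate the nuclear count with Cellpose or StarDist. Report buds and body separately too, since a change in budding alone could shift the total.

Your n is four, and with 15% variation between mice you could reliably detect only about a 35% change. Pilot the wild types first to see whether you need more animals, and use tdTomato-positive controls if available.

Cells can also be shed before activating caspase-3, so if turnover is the real claim, put any remaining money into an EdU pulse and chase over 24 to 48 hours. Live imaging with a green caspase-3/7 dye is better if you need event rates, but takes much more analysis.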